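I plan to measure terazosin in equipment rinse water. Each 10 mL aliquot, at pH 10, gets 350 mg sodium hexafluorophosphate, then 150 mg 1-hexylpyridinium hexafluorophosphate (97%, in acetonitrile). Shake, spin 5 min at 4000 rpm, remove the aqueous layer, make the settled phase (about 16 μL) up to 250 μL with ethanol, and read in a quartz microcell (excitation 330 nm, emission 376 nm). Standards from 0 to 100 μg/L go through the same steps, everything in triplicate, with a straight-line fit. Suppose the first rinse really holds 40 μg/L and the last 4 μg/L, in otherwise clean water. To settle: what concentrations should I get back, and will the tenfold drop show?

Transferring terazosin from 10 mL into 250 μL gives at most fortyfold enrichment, so the two extracts would contain up to 1,600 and 160 μg/L. Terazosin is essentially neutral at pH 10, which favours extraction. Incomplete recovery cancels because the standards undergo the same treatment and the rinses are otherwise clean.

The main concern is the ionic liquid entering the cell, at roughly 0.25 M. Pyridinium ions can quench fluorescence by electron transfer, possibly severalfold at this concentration. However, the quencher is in vast excess and at the same level in every tube, so it lowers the calibration slope without bending the line. Fluorescent impurities in the 97% reagent similarly add a common background, which the intercept accounts for. To spoil quantification of the last rinse, these effects would have to make blank scatter exceed the equivalent of roughly 0.4 μg/L. That is unlikely for an enriched, strongly fluorescent analyte, and the processed zero standards will show the actual margin. Hiding the drop would require far greater noise.

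Self-absorption could bend the calibration, but even the top standard gives at most about 10 μM terazosin. Its absorbance would be roughly 0.1 over a centimetre, and less in a shorter cell, causing only mild curvature.

The results should therefore be about 40 μg/L and 4 μg/L, read directly from the processed calibration without an enrichment correction. The tenfold drop should show clearly, with greater relative uncertainty in the lower value, although raw intensities will differ by less than tenfold before blank subtraction.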